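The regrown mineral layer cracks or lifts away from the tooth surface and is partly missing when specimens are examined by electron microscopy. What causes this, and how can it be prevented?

The usual cause is drying shrinkage. The new layer is porous and wet, so it contracts more than the tooth and cracks or peels, especially in vacuum. Cutting damage and weak attachment come next.

- To limit drying damage, rinse briefly, dehydrate through 30, 50, 70, 90 and three changes of 100% ethanol for 10 to 15 minutes each, then use critical point drying or HMDS. Fix dentine or protein-rich layers in 2.5% glutaraldehyde first.
- To protect cross sections, embed in low-viscosity epoxy before cutting and polish gently. Alternatively, notch the back beforehand and fracture.
- To improve attachment, clean off polishing debris and etch before growth, for example with 37% phosphoric acid for 30 seconds. Stand specimens vertically, and grow a thinner layer more slowly.
- To avoid beam damage, use 2 to 5 kV, low current and a thin conductive coat.

The quickest check is to photograph one specimen under a light microscope while wet, after drying and after SEM, to see when the damage appears. Loss while still wet means poor attachment. Clean cracks with matching edges suggest preparation damage, whereas mineral growing inside them means they formed earlier.

If cracking persists, use environmental SEM or a replica of the moist surface. Sonicate a spare too, because a layer that comes straight off was probably only deposited.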